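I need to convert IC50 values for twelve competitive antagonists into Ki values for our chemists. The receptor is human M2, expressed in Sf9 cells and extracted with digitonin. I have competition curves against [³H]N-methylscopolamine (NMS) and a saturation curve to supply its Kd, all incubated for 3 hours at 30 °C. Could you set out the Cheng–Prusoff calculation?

Your 3-hour incubation is too short for an equilibrium calculation. In this preparation, NMS binding peaks around 20 minutes, then falls to a nonzero plateau lasting from 9 to 21 hours. The fall apparently reflects sites shifting to lower affinity rather than inactivation, and waiting five dissociation half-lives misses it, even when dissociation is single-exponential. Confirm the plateau below, near, and above Kd, and with competitors present. Repeat both assays at about 15 hours, expecting a Kd near 10 nM. Then, for simple competition, use Ki = IC50/(1 + [free NMS]/Kd).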